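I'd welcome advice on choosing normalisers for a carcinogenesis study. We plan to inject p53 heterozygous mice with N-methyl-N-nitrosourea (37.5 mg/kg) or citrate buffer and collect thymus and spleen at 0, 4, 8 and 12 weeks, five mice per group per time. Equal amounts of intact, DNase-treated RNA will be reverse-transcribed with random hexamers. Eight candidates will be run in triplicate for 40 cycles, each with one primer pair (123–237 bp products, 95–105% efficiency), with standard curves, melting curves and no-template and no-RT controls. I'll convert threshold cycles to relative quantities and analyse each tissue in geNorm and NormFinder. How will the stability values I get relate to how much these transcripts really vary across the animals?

With one primer pair per gene, it is worth asking whether the assays could set the ranking. Your efficiency range means at most about 2.5% error per cycle of difference between samples, or roughly 5% across a fourfold range, even before correction. That is about 0.07 cycles, against plausible biological variation of roughly 0.3–1 cycle. Constant primer biases cancel, and typical reference transcripts appear well before cycle 40, so primer choice should only shuffle near-ties.

Both programs also discount variation shared by all candidates. Thymic injury or lymphoma could shift messenger RNA relative to ribosomal RNA, and a common twofold shift would leave the scores untouched. To spoil the ranking, however, several candidates would need to move together, which is less likely if they span different functions. With equal RNA input, such a shift would show as about one cycle in your raw data.

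Your values should therefore be a good guide to real, gene-specific variation within each tissue, though they are not absolute variation per cell. The geNorm M value averages the standard deviations of pairwise log ratios, so it includes the partners' variation, while NormFinder combines variation within and between groups. Give NormFinder your treatment-by-time groups, inspect raw cycles for shared drift, and use the geometric mean of the best two or three genes per tissue.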